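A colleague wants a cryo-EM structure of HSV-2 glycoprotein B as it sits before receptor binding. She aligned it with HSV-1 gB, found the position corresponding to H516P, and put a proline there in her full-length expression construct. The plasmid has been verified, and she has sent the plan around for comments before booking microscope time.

Image the wild type first. In HSV-1 gB, this proline traps an open, primed intermediate, since the closed form requires a straight central helix just as the postfusion form does. Unmodified full-length HSV-1 protein stays about 80% closed when gently extracted in DDM/CHS at pH 8, so try those conditions. If you need uniformity, make the equivalent of the S392C/A527C disulfide and leave out the proline. Transfer to HSV-2 is plausible but needs checking, so subclassify each sample in 3D and look for straight, bundled helices beneath a sealed apex.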